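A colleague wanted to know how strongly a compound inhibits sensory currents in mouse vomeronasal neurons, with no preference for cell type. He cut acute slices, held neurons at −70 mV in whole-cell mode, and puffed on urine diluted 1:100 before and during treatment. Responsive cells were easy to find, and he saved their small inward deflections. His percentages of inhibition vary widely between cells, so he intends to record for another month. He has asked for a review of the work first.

Records like these arise because dilute urine activates many vomeronasal neurons but drives only a few picoamperes in each at −70 mV. A 20% block is then less than 1 pA, comparable to the noise. More cells will not sharpen any single cell's estimate, and holding at −100 mV still leaves the current small.

He should change the stimulus to 17β-estradiol 3,17-disulfate (E1050). Responsive neurons can give around 500 pA, making the same block about 100 pA.

1. Dilute a DMSO stock to 10 nM in extracellular solution on the day, and match vehicle in all solutions. Micromolar concentrations are unnecessary.
2. Screen the apical layer, where the steroid-sensitive V1R neurons lie. Expect about one responder in ten at best, and possibly fewer than one in a hundred. Calcium imaging may help find them.
3. Hold at −70 mV and start with focal 5 s pulses. The current should peak near the end of the pulse and decay over several seconds.
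4. Repeat pulses in vehicle to establish the recovery interval, rundown and trial-to-trial coefficient of variation (CV).
5. Choose n pulses per condition so that CV × √(2/n), the approximate standard error of a small block, stays below about 0.07. This is enough to resolve 20%.
6. Apply the compound and calculate 1 − I(drug)/I(control) within each cell, since cells differ by hundreds of picoamperes. Confirm recovery on washout.

The evidence for the large amplitude is thin, coming from few cells in genetically altered mice, and the pulse length is only a starting point. He should first confirm size and stability with his own animals and internal solution. Any IC50 is apparent unless he tests direct channel block separately, because the compound could act at the receptor or further downstream. This approach will not serve for basal V2R neurons, and other ligands need not give such large currents.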